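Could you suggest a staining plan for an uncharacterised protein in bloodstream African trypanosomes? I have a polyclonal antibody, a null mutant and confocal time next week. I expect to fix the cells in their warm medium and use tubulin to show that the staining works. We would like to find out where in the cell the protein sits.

Change both the fixation and the positive control. Formaldehyde applied directly at 37°C makes some proteins below the variant surface glycoprotein coat undetectable, with or without Triton, while the coat and permeabilised tubulin controls look fine. This is known for GPI-PLC and ISG-70 in Trypanosoma brucei, so do not assume your target escapes it.

Immediately dilute the culture with five volumes of ice-cold PBS, pH 7.5, supplemented with 10 mM glucose, 40 mM sucrose and 0.1 mM adenosine. Centrifuge at 4°C and 11,000 g for 2 minutes. Resuspend in ice-cold buffer, mix one to one with cold 6% paraformaldehyde, and keep at 0°C for 10 minutes.

Wash twice and attach the cells to poly-lysine. At room temperature, block for an hour with 5% BSA and 0.1 M methylamine, then give primary overnight and secondary for an hour. On duplicate slides, include 0.1% Triton in the block and primary to reach internal sites.

Take these cold-fixed slides to the confocal, with a known shielded protein as the positive control and your mutant as the negative.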